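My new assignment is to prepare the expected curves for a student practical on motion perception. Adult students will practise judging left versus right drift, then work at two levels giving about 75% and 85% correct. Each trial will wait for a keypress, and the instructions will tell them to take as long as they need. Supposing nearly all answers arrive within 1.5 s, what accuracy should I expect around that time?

I expect it to stay above chance, with easier trials still ahead, though slower answers may be somewhat less accurate. Estimated accuracy can fall to chance with few misses when people have practised against a short deadline. That finding varies across labs, and in a timed task I would check omissions and late accuracy myself. Our trials wait indefinitely, however, so 1.5 s means nothing to the students. I will draw the curves from the ordinary fixed-bound model with drift variability, without pinning them to 50%.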